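A hasty reader might decide that an enzyme moves no charge because it fails to speed up when valinomycin removes the voltage across its membrane. With one nitric oxide reductase, however, valinomycin also inhibits the enzyme itself, and the slowing can cancel the expected acceleration.

Plant biologists face a similar ambiguity when they repeatedly treat Arabidopsis buds with iodide to clear hydrogen peroxide. The petals' superoxide signal rises, for reasons nobody has established, so either oxidant might explain their altered cells. Both experiments report the net outcome of two changes.

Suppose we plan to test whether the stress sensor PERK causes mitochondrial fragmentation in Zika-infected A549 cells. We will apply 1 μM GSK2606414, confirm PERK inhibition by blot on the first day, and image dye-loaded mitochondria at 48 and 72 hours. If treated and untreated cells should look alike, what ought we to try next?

Like an unchanged enzyme rate, unchanged mitochondria could conceal opposing effects, and like superoxide, a close neighbour is going unmeasured. That neighbour is the sensor IRE1α. In this system the drug partly suppresses its phosphorylation at 48 and 72 hours, while sparing it at 24. If IRE1α opposes fragmentation, we might wrongly dismiss PERK. Unlike valinomycin's, this side effect isn't known to be direct, so changing drugs might not remove it.

The next experiment should blot PERK with phosphorylated and total IRE1α at all three times, in mock and infected cells with and without drug. Downstream markers such as ATF4 and spliced XBP1 wane too early to report on the still-phosphorylated sensors. Dose adjustment fails to separate the effects here, so if both sensors drop, deplete PERK and repeat the imaging with the same blots.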